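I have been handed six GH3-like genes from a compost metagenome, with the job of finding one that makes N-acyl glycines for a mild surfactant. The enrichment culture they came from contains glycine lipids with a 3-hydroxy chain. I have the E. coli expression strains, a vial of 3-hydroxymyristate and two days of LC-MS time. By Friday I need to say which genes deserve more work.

Extracting cell pellets would be quickest, but an active enzyme of this kind can leave no detectable product in living E. coli. I'll start with crude lysates, adding glycine, 5 mM ATP, 10 mM MgCl₂ and Triton-dispersed free fatty acid. My one vial isn't enough, either. The hydroxy acid might barely register despite appearing in the finished lipid, so plain myristate and palmitate get their own tubes. I'm borrowing conditions from a single ornithine enzyme, so negatives stay provisional. Hits must be missing from empty-vector lysate and drop without ATP, magnesium or fatty acid.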